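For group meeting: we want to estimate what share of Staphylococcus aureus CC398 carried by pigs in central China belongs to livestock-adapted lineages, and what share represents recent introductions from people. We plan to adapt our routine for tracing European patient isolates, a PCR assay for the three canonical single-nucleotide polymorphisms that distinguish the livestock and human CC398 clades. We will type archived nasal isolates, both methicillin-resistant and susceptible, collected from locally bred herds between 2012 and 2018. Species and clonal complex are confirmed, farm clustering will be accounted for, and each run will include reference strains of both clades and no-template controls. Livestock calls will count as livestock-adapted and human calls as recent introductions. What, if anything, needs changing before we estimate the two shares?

Let's start with what goes into the tube. Species and clonal complex are confirmed, and including susceptible isolates avoids selecting for resistant lineages. Farm clustering is handled, and the reference strains and blanks should catch failed or contaminated runs. A local variant under a primer could spoil a call, but that should usually appear as a failed or discordant result.

So suppose every base is called correctly. What have we learnt? Those three polymorphisms tell us which branch an isolate descends from. For European patient isolates, that is a useful stand-in for source, because the dominant pig lineage there sits on the livestock branch. But the markers don't cause adaptation to pigs, and they don't date a host jump.

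Now imagine a human-clade strain that entered Chinese pigs decades ago and has passed between them ever since. It could be thoroughly adapted and still carry the human alleles, so we'd count it alongside a strain a farmworker brought in last month. Can we rule that out? These are locally bred herds, so we can't assume their strains descend from the European livestock lineage. And the reference strains only show that the chemistry works. If such a local lineage were common, we could get the two shares backwards with perfect controls.

Telling those histories apart takes finer relationships. An established lineage should form pig-associated clusters spanning farms and years, whereas recent introductions should be scattered among close human relatives. Loss of the human immune-evasion genes would support adaptation, though it wouldn't settle it alone.

I'd change the interpretation before estimating anything, then. Let's sequence a subset spanning both calls, farms and years, weighted towards human calls, and analyse it alongside regional human and international reference genomes. Until that shows what the calls mean in these pigs, we should report them only as clade frequencies.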